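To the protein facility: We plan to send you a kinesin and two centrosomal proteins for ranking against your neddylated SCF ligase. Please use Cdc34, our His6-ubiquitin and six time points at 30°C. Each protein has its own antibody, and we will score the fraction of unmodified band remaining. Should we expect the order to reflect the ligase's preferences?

Unequal antibodies would be most people's worry, but scoring each band against its own starting intensity takes care of that.

Our concern is that a tagged protein will substitute for the natural one with three different partners. An appendage can get in the way of one interaction and leave a similar one intact. Bacteriologists meet this when a reporter fused to one end of a protein hampers its delivery into host cells, possibly by masking a signal, while a relative with the same fusion travels well.

Your appendage is the His6 on ubiquitin. Any candidate sensitive to it would fall too low in the order, and we can't tell beforehand which might be.

This tag can sharply reduce modification of one SCF substrate while another reacts normally, so even a good positive control wouldn't validate the order. We propose 75 µM untagged ubiquitin with 0.2 µM substrate, ranking by initial ligase-dependent conversion. If you need the His6 version later, we should compare it with untagged ubiquitin on all three proteins before you interpret any weak signal.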